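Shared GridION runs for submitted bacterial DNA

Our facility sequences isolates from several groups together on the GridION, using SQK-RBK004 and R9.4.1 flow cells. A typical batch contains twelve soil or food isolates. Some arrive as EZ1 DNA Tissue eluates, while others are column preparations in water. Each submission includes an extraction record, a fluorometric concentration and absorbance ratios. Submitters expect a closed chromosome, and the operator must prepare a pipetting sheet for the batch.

1. Record the elution liquid for every tube before doing any arithmetic. Allow at most 2 µl of EZ1 eluate, or 7.5 µl of DNA in water. Larger amounts of EZ1 buffer reportedly inhibit rapid library preparation, possibly owing to sodium azide. This concerns the reaction tube, so it applies whichever instrument reads the library.

2. Divide 400 by the concentration in ng/µl, and pipette that volume or the allowance, whichever is less. Top up to 7.5 µl with nuclease-free water. At 75 ng/µl, a water sample needs 5.3 µl plus 2.2 µl of water, whereas an EZ1 sample gets 2 µl plus 5.5 µl. Normalising both to 400 ng would put the second well over its buffer allowance.

3. Enter the actual mass, which is extract volume times concentration. Accept roughly 125 ng or more, because this can suffice for closure. The EZ1 sample above passes with 150 ng.

4. Leave passing samples unpurified. Routine cleanup is not expected to improve sequencing, and low A260/230 values are normal in EZ1 buffer.

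5. Exchange the buffer when the mass is far too low or the full input is required. Use 1× AMPure beads, flick to limit shearing, and elute in about 20 µl of water. Requantify and return to step 2, since both the concentration and the allowance have changed.

6. Review barcodes individually, because a healthy run total can hide a weak sample. Target 50× or more. Coverage under about 30×, mean length under 2 kb or read N50 under about 3 kb puts closure at risk. Try a second assembler when Flye fails to circularise a chromosome.

7. Investigate carryover before repeating a weak sample with more extract. The 2 µl allowance is a precaution with thin support, so check doubtful cases by barcoding a volume series alongside a bead-cleaned control. Validate other buffers, newer chemistries and ligation kits separately.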